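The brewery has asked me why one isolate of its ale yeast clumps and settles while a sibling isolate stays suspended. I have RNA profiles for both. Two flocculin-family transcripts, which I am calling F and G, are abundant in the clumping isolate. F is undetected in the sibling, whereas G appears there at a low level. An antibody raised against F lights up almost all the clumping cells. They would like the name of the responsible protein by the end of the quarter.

A quick report would name F, and it could be naming a bystander. Picking a clumping isolate picks everything its cells express. F could be exclusive to that isolate and cover every cell while G does the sticking. The sibling may simply make too little G, or make it in too few cells, to settle.

My plan therefore treats them equally.

1. I will keep both transcripts, along with any other abundant, enriched surface candidate. Domain annotation will rank them without removing any.

2. I will make the N-terminal region of each in the first round, since that is where flocculins usually bind sugars. A neighboring region from each can serve as a comparator and second immunogen.

3. I will measure binding to sibling cells by flow cytometry, with known binding and non-binding controls. I will start at 100 µg/ml for an hour on ice and adjust for yeast, including calcium because flocculin binding generally needs it.

4. I will raise IgG against both together and titrate it from 0.1 to 100 µg/ml in a clumping assay, beside irrelevant IgG. Fab fragments will help if whole antibodies agglutinate the cells.

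5. I will stain both isolates with every antibody. For stained fractions p and q, at least p + q − 1 of the cells react with both. Flocculins resemble one another, so I need the second-region antibodies, cross-adsorption and two-color staining to separate shared display from cross-reaction.

I will name a protein when staining, binding and inhibition agree, allowing that both might contribute. Failure to inhibit is inconclusive alone, since an antibody can miss the binding site. Failure in both functional tests suggests a bystander. If neither protein binds, I will check folding and try other regions. The extra constructs cost far less than starting immunizations again.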